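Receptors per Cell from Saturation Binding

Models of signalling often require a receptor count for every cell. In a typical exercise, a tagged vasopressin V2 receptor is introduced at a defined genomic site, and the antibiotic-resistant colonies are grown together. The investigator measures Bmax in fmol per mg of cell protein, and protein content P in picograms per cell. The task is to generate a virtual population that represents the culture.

Cells sharing an integration site and antibiotic resistance can, depending on the receptor, range from undetectable to very high expression. Binding fixes only their mean, M = 0.602 × Bmax × P, so assuming uniformity may overcount expressers and understate their receptor numbers. Stain the compartment the radioligand reaches, define negatives with parental cells, and resample background-corrected single-cell intensities scaled to average M. Without staining, hold M constant and test negative fractions of 0, 0.25 and 0.5, with coefficients of variation of 0.35 to 1.5 among expressers. If conclusions differ, the distribution must be measured.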